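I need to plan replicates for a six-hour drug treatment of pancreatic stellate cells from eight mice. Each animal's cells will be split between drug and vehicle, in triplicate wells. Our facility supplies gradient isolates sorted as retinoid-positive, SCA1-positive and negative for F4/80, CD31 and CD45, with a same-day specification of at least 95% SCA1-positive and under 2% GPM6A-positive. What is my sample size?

Sorting might activate the cells, but both arms share each sort. More basically, my replicates are defined by markers, and shared markers can conceal a mixture. In marrow cultures, precursors pass for dendritic cells and inflate their apparent antigen uptake. Stellate isolates judged only on retinoid, FABP4, EPCAM and CD45 can hide a one-third share of mesothelium, and no amount of replication would separate its response.

That requires a panel blind to the difference. Ours selects fibroblasts with SCA1 and counts mesothelium with GPM6A on the day of use, so I can take the cells as supplied. I'll average the triplicates and run an ordinary paired analysis with eight mice as eight replicates.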